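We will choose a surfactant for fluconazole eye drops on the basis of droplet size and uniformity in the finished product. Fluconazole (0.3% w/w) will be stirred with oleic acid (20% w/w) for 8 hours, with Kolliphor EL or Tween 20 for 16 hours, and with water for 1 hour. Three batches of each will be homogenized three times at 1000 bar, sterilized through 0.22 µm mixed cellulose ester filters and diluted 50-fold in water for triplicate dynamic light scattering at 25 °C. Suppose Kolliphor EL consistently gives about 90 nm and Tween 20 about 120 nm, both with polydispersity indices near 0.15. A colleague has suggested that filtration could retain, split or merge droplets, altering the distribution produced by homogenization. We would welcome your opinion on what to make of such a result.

The result would support choosing Kolliphor EL. It gives droplets about 25% smaller in diameter, consistently across three batches, while polydispersity indices near 0.15 indicate similarly narrow distributions for both surfactants. Size therefore decides the choice.

Filtration is unlikely to explain the difference. Both mean diameters are well below the nominal 220 nm pore size, so most droplets should pass readily, and the stresses in a filter are slight compared with homogenization at 1000 bar. Any removal of the largest droplets would affect the coarser Tween 20 emulsion more, narrowing the gap. More decisively, your criterion is the finished product, and sterile filtration is part of making it. Both formulations pass through the same type of filter and are measured afterwards, so any retention, splitting or merging is properly included in the comparison.

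You can report that, with this composition and process, Kolliphor EL yields the finer sterile-filtered nanoemulsion, at about 90 nm against 120 nm, with comparable uniformity.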